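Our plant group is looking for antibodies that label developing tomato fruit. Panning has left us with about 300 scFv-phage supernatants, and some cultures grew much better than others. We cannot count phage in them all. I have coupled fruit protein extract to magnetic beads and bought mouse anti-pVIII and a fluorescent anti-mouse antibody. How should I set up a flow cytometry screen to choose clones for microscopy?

The choice that matters most is when you remove unbound phage. Clearing them before detection seems natural, but nonspecifically adsorbed phage remain, so a high yield can masquerade as recognition of fruit protein. Postponing the wash until after anti-pVIII can suppress this effect, presumably because suspended phage compete for leftover antibody.

That mechanism is conjecture, and you should not assume the benefit transfers to tomato extract. Confirm the coating with an antibody to a known fruit protein. Then test early and postponed washing on serial dilutions of phage displaying no scFv, and let the most uniform background decide. A positive clone, if you own one, will show whether competition costs too much signal.

For postponed washing, combine 40 µL of beads (about 200 ng of protein) with 100 µL of supernatant overnight at 4°C. Bring that same mixture to 1 µg/mL anti-pVIII and shake at room temperature for an hour. Pellet, rinse once with PBS and label with roughly 4 µg/mL secondary.

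A geometric mean twice the average of your control dilutions is a reasonable starting cutoff. Titre and sequence those clones, then examine fruit sections.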